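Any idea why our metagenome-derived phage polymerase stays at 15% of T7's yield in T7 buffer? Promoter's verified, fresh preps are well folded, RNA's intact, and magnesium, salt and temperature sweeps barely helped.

My best bet is pH, which your sweeps left out. Some phage polymerases peak sharply near 6.5 and give severalfold less in T7 buffer, though how many do is unknown. I'd consider these causes, in order:

- The buffer may be wrong. Screen pH 6 to 9 in half units, using 40 mM MES at 6 to 6.5, HEPES at 7 to 8 and Tris above, measured with NTPs and magnesium present. Compare purified RNA by mass and gel, since pH also affects fluorescent reporters. Then replace chloride with acetate or glutamate, and add fresh 5 mM DTT and 0.1 mg/mL BSA.
- The template context may favor abortive cycling, even with a verified promoter. Restore about 30 native base pairs upstream and the first 10 to 20 transcribed bases, and try the initiating NTP at 4 to 8 mM with matching extra magnesium.
- Much of the enzyme may be folded but inactive. Remove any C-terminal tag, since T7-family enzymes need that end for catalysis, and check homologs for a miscalled start or assembly error.

If pH doesn't help, run a time course beside equimolar T7, sampling at 5, 15, 30, 60 and 120 minutes, and resolve the products on a 20% urea gel with SYBR Gold. Excess short RNAs point to abortive initiation, though the smallest stain poorly. An early plateau rescued by fresh enzyme indicates instability. Slow, steady accumulation suggests weak promoter binding if more template helps, or low specific activity if it doesn't.

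If nothing shifts it, the enzyme may need a phage or host partner, or simply be slower than T7. For preparative yields, use three to five times more enzyme, add pyrophosphatase and incubate longer.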